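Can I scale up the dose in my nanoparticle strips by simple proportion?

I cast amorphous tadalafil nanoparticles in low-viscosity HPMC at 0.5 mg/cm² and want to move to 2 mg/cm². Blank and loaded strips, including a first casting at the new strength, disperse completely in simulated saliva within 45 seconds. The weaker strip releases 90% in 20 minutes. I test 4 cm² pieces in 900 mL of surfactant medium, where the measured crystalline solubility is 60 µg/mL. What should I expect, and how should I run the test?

A hasty answer would see HPMC, amorphous nanoparticles and a fourfold loading increase, and wrongly tell you to replace the polymer. That advice belongs to films that remain a gel for hours. In those, particles can dissolve faster than drug escapes, and precipitation inside is the likely reason that a stronger film sometimes releases less mass.

Your strips disperse within 45 seconds even at the new strength. No lasting gel remains to confine the drug, so proportional scaling is a sensible starting estimate. Go ahead with an ordinary dissolution test.

1. Assay pieces from several parts of the casting. The nominal dose is 2 mg/cm² × 4 cm², or 8 mg, but use measured content in your final calculations.

2. Confirm the capacity of the medium. Complete release gives 8 mg ÷ 900 mL, or about 8.9 µg/mL. This is well below one-third of your measured solubility, so you have sink conditions.

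3. Estimate the result. If 90% is released again, expect 7.2 mg, or 8 µg/mL, at 20 minutes. The weaker strip gives 2 µg/mL.

4. Prepare standards in the same medium, covering roughly 0.2 to 12 µg/mL, so that early and final samples fall within range.

5. Run six strips of each strength at 37 °C with your existing stirring speed. Sample at 2, 5, 10, 15, 20 and 30 minutes.

6. Remove undissolved particles promptly by a method validated for their size. Ordinary syringe filters can pass nanoparticles, which would then be counted as dissolved drug.

7. Correct for the withdrawn samples, and plot cumulative percentage and mass against time.

If the percentage curves are similar and the new strip delivers about four times the mass, keep your recipe and proceed to routine uniformity and storage testing.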